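Anyone analysing lipid nanoparticles would naturally assume that an electrophoresis method which separates free mRNA from the particles will do so for plasmid DNA. But free plasmid moves at nearly the particles' speed. The two make one peak, and the DNA appears fully packaged. A measurement along one axis cannot count things that coincide on it.

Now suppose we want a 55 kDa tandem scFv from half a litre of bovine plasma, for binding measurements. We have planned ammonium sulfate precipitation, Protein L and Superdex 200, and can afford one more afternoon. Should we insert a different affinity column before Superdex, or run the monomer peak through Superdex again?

Notice that the second option asks the same question twice. Molecules that travel together once will do so again. Our monomer corresponds to the particles, a plasma protein to the hidden plasmid, and the handsome second peak would leave us overconfident about purity.

What hides there is something you have to be told. Protein L supposedly ignores bovine immunoglobulin, yet its eluates can contain IgG, albumin–product complexes and kappa chains of roughly 50 kDa, which stay with the monomer.

Choose the affinity column, and make it Protein G. Because our product has no Fc, we load in neutral PBS and keep the flow-through, leaving most IgG behind. That doesn't guarantee removal of kappa chains. After sizing, silver-stain 500 ng of each fraction, look for a 50 kDa band that reduction halves, and pool the cleanest, excluding the dimer shoulder.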